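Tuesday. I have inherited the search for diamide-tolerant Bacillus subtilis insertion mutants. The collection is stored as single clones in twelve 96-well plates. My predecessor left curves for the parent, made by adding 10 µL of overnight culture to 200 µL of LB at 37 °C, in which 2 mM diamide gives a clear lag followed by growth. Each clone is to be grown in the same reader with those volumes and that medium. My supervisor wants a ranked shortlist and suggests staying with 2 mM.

Is there any reason to change that concentration? I would worry if I were carrying it over to selection on agar. Diamide can stop colonies forming at a fraction of the dose that merely delays a liquid culture, probably because cells in broth use it up together while a lone cell on agar keeps receiving more by diffusion. That job would need a separate plate titration, centred about tenfold lower.

Here, though, every clone meets diamide as a liquid population, with the same medium, volume and inoculum used for the parental curves. No isolated cell has to found a colony in its presence. The existing calibration describes the very assay I am running, so I will use 2 mM.

My plan is as follows.

1. I will grow the clones and the parent overnight without diamide, under identical conditions. I will check that their densities are comparable, because a heavier inoculum recovers sooner and could pass for tolerance.
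2. I will make the diamide medium fresh and keep it away from light, then add 10 µL of culture to each 200 µL portion.
3. Every assay plate will carry at least three parental wells, even though this means spreading the collection over an extra plate.
4. I will follow growth at 37 °C for 30 hours and extract the time at which each well reaches OD600 0.5.
5. Clones that beat their plate's parental mean by more than one standard deviation will make the shortlist. I will order them by mutant time divided by parental time, smallest first.
6. That cutoff is generous, so I will repeat the shortlisted clones, map their insertions and test clean deletions at several concentrations, where the order may change.

My report will claim diamide tolerance only, as these curves cannot establish anything about other oxidants or fermenter performance. I can start the overnights this evening.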